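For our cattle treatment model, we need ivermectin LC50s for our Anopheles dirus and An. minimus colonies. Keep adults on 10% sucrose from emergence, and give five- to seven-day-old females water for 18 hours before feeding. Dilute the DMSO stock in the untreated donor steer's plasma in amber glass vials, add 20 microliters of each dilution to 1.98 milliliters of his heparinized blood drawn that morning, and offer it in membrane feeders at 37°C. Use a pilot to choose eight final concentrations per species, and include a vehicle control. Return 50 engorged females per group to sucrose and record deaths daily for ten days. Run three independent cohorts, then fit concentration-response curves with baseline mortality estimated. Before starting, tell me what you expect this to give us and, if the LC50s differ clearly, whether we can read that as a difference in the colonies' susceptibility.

I expect a usable ten-day LC50 for each colony, with most drug-related deaths in the first several days and some variation among cohorts. The pilot should place the eight concentrations across each response range, and 50 females per group in three cohorts should resolve a severalfold difference, though perhaps not a slight one.

Could the curves separate because I delivered the drug unevenly? Ivermectin is poorly soluble in water, sticks to plastic and is sensitive to light, but diluting it in plasma in amber glass addresses those losses. Both species get the same untreated steer's blood with the same one percent addition, so the meal itself is an unlikely explanation. One colony might tolerate fasting, heparin, DMSO or caging less well, but that should appear in its vehicle control and be largely absorbed by the fitted baseline. Reluctance to use the feeder could pass for tolerance if I counted unfed females, but I keep only engorged ones, matched for age and sugar history.

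Meal size is the alternative I cannot separate out. An. dirus is generally the larger mosquito, and the species may ingest and retain different amounts of drug per unit of body mass. Different LC50s therefore need not mean different target sensitivity or detoxification. That would matter for a claim about mechanism, but my model asks what fraction die after feeding on blood at a given concentration, and intake is properly part of that response. Measuring meals would not change the number I need.

I will run the assay as written. If the difference is clear and consistent across cohorts, I can read it with reasonable confidence as a difference in these colonies' susceptibility to ivermectin in a cattle blood meal, expressed as the whole-blood concentration that kills half within ten days.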